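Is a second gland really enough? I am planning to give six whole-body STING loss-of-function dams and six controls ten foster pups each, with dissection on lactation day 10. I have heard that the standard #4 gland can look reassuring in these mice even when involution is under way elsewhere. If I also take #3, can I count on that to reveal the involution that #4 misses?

Yes. With that genotype, fostering design and stage, adding thoracic #3 reveals involution that inguinal #4 misses. The #3 glands are much smaller than wild type and contain far fewer alveoli. Their pSTAT3 and cleaved caspase-3 are up, and their pSTAT5 is down. In the same dams, #4 has somewhat small alveoli but normal levels of all three markers. It even stains strongly for β-casein while the pups do poorly, so do not read that as evidence that they are being fed enough.

Take both glands from all twelve dams, keep them apart, and use H&E plus the three immunostains. Compare mutant #3 with control #3, and likewise for #4, with six replicates per genotype. To call the effect regional, test the within-dam difference between genotypes.

Explaining the pup weights is a further step. The shrunken glands are probably part of the reason for poor growth, although struggling pups could instead bring on the regression. Keep records of teat use, replace any pups that die, and proceed with both glands.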